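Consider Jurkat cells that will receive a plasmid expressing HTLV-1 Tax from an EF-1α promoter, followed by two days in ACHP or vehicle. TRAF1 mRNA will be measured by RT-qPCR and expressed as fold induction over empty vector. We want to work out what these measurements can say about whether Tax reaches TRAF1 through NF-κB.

Let T be the amount of Tax protein. Write U(T) for induction in uninhibited cells and B(T) for induction under blockade. Our question is whether B is smaller than U at the same T.

The experiment, however, supplies U(T₀) and B(T₁), where T₀ and T₁ are the Tax levels in vehicle and drug. NF-κB activity stabilizes Tax, and ACHP lowers the protein in Jurkat cells even when its promoter is independent of NF-κB and its mRNA hardly moves. The observed ratio thus has two factors:

B(T₁)/U(T₀) = [B(T₁)/U(T₁)] × [U(T₁)/U(T₀)].

The first is the effect of blockade at equal Tax. The second is the effect of having less Tax. Either can make the product small. Dominant-negative IκBα and the M22 mutant also leave less Tax, so adding them does not separate the factors.

We must first learn whether T₁ differs from T₀, a point on which laboratories disagree. Blot the same harvests used for RNA, within the linear range and with a loading control, in three independent experiments. Verify blockade and viability. If Tax is clearly present and unchanged, the second factor equals one and the ordinary reading holds.

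Otherwise we need U(T₁), and the algebra suggests a way to get it that still awaits testing at the bench. Transfect uninhibited cells with decreasing amounts of Tax plasmid, topping up with empty vector. Plot induction against measured Tax and read off the value at T₁. Since a blot averages over cells, confirm that the cultures being compared contain similar fractions of Tax-expressing cells.

If U(T₁) is barely above baseline, there is too little induction to test. If B(T₁) is close to U(T₁), depletion could account for the result. In either case, report the route as unresolved. If B(T₁) is much smaller, stress and off-target effects remain possible, but you should report support for an NF-κB contribution beyond maintaining Tax.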